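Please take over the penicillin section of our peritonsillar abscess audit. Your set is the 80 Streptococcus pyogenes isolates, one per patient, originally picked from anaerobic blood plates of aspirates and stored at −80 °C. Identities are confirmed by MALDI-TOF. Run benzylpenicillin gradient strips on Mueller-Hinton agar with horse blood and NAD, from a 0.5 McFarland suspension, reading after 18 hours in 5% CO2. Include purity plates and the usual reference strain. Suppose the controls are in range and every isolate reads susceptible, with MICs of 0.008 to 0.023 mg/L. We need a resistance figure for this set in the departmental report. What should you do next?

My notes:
Eighty susceptible out of eighty is what I would expect from S. pyogenes, in which clinical penicillin resistance has not become established. MICs of 0.008 to 0.023 mg/L sit in the normal wild-type range and below the susceptible breakpoint. Is there any way the handling could have hidden something?

Storage is the first candidate. An unstable resistance trait can be lost on repeated passage, but there is no growth at −80 °C, and reduced penicillin susceptibility in streptococci comes from chromosomal changes in penicillin-binding proteins, which should survive freezing and revival. The original anaerobic plates don't worry me either. This organism grows well on them, they would not favour susceptible colonies, and MALDI-TOF has confirmed the identities.

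Then there are the test conditions. Horse blood and NAD, a 0.5 McFarland suspension and 18 hours in CO2 are the standard arrangement for streptococci. If the strips had lost potency, or the drug had decayed during incubation, the MICs would read higher, which could not create false susceptibility. The reference strain is in range, and the purity plates cover mixed cultures.

An abscess can still fail to respond to penicillin, because pus needs draining and neighbouring anaerobes may release beta-lactamase. That matters for treatment, but I have been asked for resistance in these isolates, and naming the organism in the sentence keeps the claim accurate. With one isolate per patient, the denominator is sound too.

I am very confident in the result and see no reason for repeats, another method or sequencing. I'll send the section in now, stating that benzylpenicillin resistance was found in 0 of 80 S. pyogenes isolates from peritonsillar abscesses, or 0%, with an exact 95% confidence interval of 0 to 4.5%. The same entry will give the MIC range, the gradient strip method and the breakpoint table our laboratory uses. The upper limit simply reflects the size of the set, and this part of the audit is finished.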